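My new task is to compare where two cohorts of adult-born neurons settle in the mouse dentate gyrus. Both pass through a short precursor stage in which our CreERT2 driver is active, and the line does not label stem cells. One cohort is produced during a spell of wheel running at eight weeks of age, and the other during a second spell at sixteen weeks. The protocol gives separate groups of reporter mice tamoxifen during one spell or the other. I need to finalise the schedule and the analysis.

I will give tamoxifen during the spell I want to mark and read the labelled neurons as that cohort, just as the protocol says.

Dose timing becomes misleading when a second cohort turns on the driver while the drug is still working, especially if it makes more Cre. That happens in the primitive streak, where cohorts are hours apart and activity lasts a day or longer. My cohorts are eight weeks apart. The first dose will be long gone when the second set of precursors appears, so even much stronger expression could not bring them into the early sample. I have no reason to build a series of delayed doses or find another driver.

First, I will assign littermates to early and late groups, balancing the sexes. Both groups will get both spells of running, so their experience matches.

Second, I will give our established dose at the same point in the relevant spell. A few animals will receive oil alone as the ordinary check for reporter leak.

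Third, I will collect each group four weeks after its last opportunity for labelling or, for the main comparison, collect both at twenty weeks, once they have completed the same running schedule. The extra early-group animals taken at twelve weeks will let me compare neurons of equal age as well.

Fourth, I will take evenly spaced sections through the dentate gyrus, stain for a neuronal marker, and image everything with the same settings.

Fifth, with the slides coded, I will assign each labelled neuron to the inner, middle or outer third of the granule cell layer. For each mouse, I will divide the count in each third by its total of labelled neurons.

Finally, I will compare those distributions with the mouse as the unit of analysis. I can book the animals on the existing dosing schedule.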